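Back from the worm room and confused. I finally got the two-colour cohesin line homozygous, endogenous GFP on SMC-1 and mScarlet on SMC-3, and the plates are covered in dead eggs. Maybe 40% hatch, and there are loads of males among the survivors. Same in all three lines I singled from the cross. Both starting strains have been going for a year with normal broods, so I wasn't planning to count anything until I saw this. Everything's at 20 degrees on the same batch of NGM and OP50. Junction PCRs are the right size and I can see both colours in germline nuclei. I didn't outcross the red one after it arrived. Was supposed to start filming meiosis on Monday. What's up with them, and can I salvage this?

Most likely each tag is tolerated alone, but together they impair cohesin. Dead eggs plus males strongly suggest meiotic chromosome missegregation. A background variant from the red strain is less likely, since that parent is healthy.

1. DAPI stain young adults from the double and both parents. Six bodies in diakinesis oocytes is normal, while seven or more indicates lost chiasmata or cohesion. Six wouldn't exclude a later segregation defect.
2. Single about ten L4s per strain and count eggs, hatching and males, because a mild parental defect is easily missed.
3. Film a single colour parent on Monday, provided it looks normal. The double won't represent normal meiosis. Crossing a red histone marker into the GFP strain will give you a chromosome reference later.
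4. Outcross the red strain to N2 four to six times and rebuild the double. Recovery implicates background, while persistent trouble points to the tags or a tightly linked variant.
5. If you need both colours, try animals heterozygous for one or both tags, checking hatching first. For a lasting fix, move one tag or lengthen its linker. Both SMC termini sit at the ATPase head, so swapping ends may not help, and tagging a kleisin such as REC-8 may work better. Even tags placed away from known contacts can weaken a complex together, so repeat the counts for each new pair, and in any mutant background you plan to film.

Freeze the doubles now, before you inadvertently select suppressors.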